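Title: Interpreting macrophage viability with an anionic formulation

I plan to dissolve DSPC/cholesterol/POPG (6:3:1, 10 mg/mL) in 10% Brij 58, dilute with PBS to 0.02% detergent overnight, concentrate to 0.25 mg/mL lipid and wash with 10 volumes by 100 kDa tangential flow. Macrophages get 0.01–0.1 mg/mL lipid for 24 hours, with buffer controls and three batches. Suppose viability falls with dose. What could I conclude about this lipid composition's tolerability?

You could conclude that the preparation is toxic, but not that the lipid composition is, because residual Brij 58 could readily explain the result.

You start with ten times more detergent than lipid by mass. Even 0.02% is above Brij 58's critical micelle concentration, so dilution may leave mixed micelles instead of clean liposomes. Its micelles pass poorly through a 100 kDa membrane, and its C16 chain anchors it in bilayers. Ten wash volumes will therefore not clear it as they would a freely filtered solute. If even a tenth remained, cells would receive roughly 10–90 µM Brij, a range in which it can damage membranes. That exposure rises with lipid dose, would recur in all three batches and is absent from buffer controls.

Make the same composition without detergent, by film hydration and extrusion at about 65 °C, and compare viability. Also measure residual Brij, for example by HPLC with charged aerosol detection, and test it alone at matching concentrations.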